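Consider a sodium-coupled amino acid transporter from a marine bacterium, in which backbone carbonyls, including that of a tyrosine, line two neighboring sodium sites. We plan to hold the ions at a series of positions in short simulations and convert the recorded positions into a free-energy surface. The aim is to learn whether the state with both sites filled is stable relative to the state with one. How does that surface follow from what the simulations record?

Let z denote the ion positions and r the tyrosine's χ1 rotamer.

1. At equilibrium, every frame belongs to some rotamer, so P(z) = Σᵣ P(z, r). The desired surface is W(z) = −kT ln P(z).

2. Removing the ion bias recovers this sum only if each window visits the rotamers in their equilibrium proportions. A window confined to one rotamer instead reports Wᵣ(z) = −kT ln P(z, r) + Cᵣ, with an unknown constant Cᵣ.

3. These surfaces can differ even for a backbone ligand. In CLC-ec1, with CHARMM36 and E148 protonated outside the pore, a two-ion minimum is present with F357 χ1 held near −160°. It is absent near −70° or with χ1 free in short windows.

4. Our transporter needs its own test. Plot the coordinating residues' torsions, then restart windows from each rotamer, unrestrained, covering double occupancy, single occupancy, entry and exit. Repeat one start with fresh velocities. Mean ion forces that differ more between rotamers than between repeats reveal incomplete sampling, without settling stability. In that case, continue.

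5. Compute each Wᵣ separately, confining χ1 to that rotamer's basin.

6. To eliminate Cᵣ, choose a reference ion arrangement z₀ and compute the torsional profile G(χ1) there, converged from each rotamer. The population pᵣ is the integral of exp(−G/kT) over basin r, divided by its integral over the full circle.

7. Step 2 gives P(z, r)/P(z₀, r) = exp{−[Wᵣ(z) − Wᵣ(z₀)]/kT}. Since P(z₀, r) = pᵣP(z₀), substitution into step 1 yields

   W(z) − W(z₀) = −kT ln Σᵣ pᵣ exp{−[Wᵣ(z) − Wᵣ(z₀)]/kT}.

8. Each term's share of the sum predicts that rotamer's population at z. Compare these shares with torsional profiles at the other occupancies to test consistency.

The weights can decide the answer. At room temperature, a rotamer with a 1% reference population pays nearly 3 kcal/mol, enough to cancel a modest well. Biasing χ1 alongside z and integrating it out performs the same sum directly, so try that first for the final surface, and decide stability from W.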